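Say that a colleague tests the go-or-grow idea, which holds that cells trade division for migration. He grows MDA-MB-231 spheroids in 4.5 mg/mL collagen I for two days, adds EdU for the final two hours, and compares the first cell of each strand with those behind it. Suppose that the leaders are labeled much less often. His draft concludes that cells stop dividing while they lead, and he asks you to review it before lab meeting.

The data support less DNA synthesis in leaders, but the conclusion concerns division, which he has not measured. In this system, S phase is concentrated among followers, and cells then drift toward the tip in G2. Leaders end up dividing most often while taking up little EdU. His images could therefore come from strands that behave in the opposite way to his claim.

Other labs' results on this are mixed, so he should settle it in his own cultures. He should repeat the pulse, fix at once, detect EdU and then stain for phospho-histone H3. He should score both markers in up to eight cells from each tip, combining positions 5–8. He will need independent preparations and enough strands to collect a useful number of mitoses.

If both fractions fall together toward the tip, EdU is a fair proxy and his data support reduced division in leaders. If the ratio of mitotic to EdU-positive cells rises toward the tip, he should judge go-or-grow from the mitotic fractions and rewrite the conclusion to match.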